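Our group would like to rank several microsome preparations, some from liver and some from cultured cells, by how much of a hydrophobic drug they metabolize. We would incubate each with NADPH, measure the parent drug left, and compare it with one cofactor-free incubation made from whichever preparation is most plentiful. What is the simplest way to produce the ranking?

A quick ranking could put an inactive preparation first, simply because less drug is recovered from it. With tamoxifen, background loss in human liver and hamster cell microsomes is tens of percentage points apart, even at equal protein in glass. Your drug has no guarantee of behaving better. Incubate every preparation with and without NADPH, an approach already used although untested against a single reference. Rank by 100 × (own control − reaction) / drug added. Share controls only after showing that recoveries match, and leave any preparation with an unchecked, borrowed control unranked.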